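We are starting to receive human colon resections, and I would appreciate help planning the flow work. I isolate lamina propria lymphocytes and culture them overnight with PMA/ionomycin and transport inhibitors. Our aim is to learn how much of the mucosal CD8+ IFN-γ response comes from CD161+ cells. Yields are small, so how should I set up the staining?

The key is to save anti-CD161 for the cytokine step. Activated cells appear to pull CD161 inward, so labeling them intact would understate their contribution.

Stain for viability, CD3 and CD8, then use a Foxp3 fixation/permeabilization kit and Fc block. Incubate with anti-IFN-γ and clone DX12, which recognizes fixed CD161, for 30 minutes at 4°C in permeabilization buffer. Wash twice, and report the percentage of CD8+ IFN-γ producers with surface or internal CD161.

Recovery may be incomplete and needs confirming in digested tissue. Try both orders, with and without stimulation, on your first generous specimens.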